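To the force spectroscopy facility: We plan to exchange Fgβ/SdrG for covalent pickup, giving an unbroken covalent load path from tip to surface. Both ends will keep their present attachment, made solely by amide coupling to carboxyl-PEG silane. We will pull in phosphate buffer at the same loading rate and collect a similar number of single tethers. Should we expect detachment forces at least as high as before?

Reply: You are moving from anchors that are loaded many times to anchors that are loaded once. This costs strength if some link improves each time it is stretched. Maleimide-thiol adducts appear to be such a link: tension probably opens their rings by hydrolysis, so losing the repeated pulls can lower the maximum force.

That route requires a succinimide ring in the tether, and your amide attachments contain none. They have no ring-closed state to be converted, so there is no such conditioning for you to lose.

Ordinary weakest-link reasoning therefore applies. With the releasable pair gone and the anchors unchanged, expect comparable or higher forces, up to the limit of your weakest covalent link. Prepare the surfaces as usual and book a standard session.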